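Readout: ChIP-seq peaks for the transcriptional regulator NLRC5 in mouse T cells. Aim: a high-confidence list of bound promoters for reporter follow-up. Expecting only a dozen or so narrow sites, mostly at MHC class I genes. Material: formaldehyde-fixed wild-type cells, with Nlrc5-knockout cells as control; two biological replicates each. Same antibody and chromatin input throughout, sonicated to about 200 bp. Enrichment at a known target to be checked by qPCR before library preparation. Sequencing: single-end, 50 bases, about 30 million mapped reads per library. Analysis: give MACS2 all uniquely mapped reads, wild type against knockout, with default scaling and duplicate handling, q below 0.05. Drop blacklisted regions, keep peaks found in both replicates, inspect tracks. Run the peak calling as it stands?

If NLRC5 binds a dozen promoters, I expect a few sharp wild-type peaks over a background shared with the knockout. Antibody cross-reactivity and open-chromatin artefacts should appear in both genotypes, so the control handles those. With so few sites, nearly all reads are background, which makes scaling by depth appropriate.

Could duplicate removal flatten the peaks? Thirty million reads give about three per 200 bases of background, while keeping one read per position and strand allows about 400. Very strong peaks might be clipped, but they would still be called.

MHC class I paralogues are similar, so unique mapping of 50-base reads could lose some promoters. That limits completeness, but I want a confident list, and admitting ambiguous reads would weaken it. I just can't read absence as lack of binding.

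What else does MACS2 assume? With single-end data, it first estimates fragment length from paired forward- and reverse-strand pile-ups in the treatment sample, and needs at least a hundred or so. I expect only a dozen real ones. It could therefore stop for lack of pairs, or build its model from repeats and other artefacts, which often give an estimate near the read length. The knockout doesn't protect this step, and blacklisting comes afterwards. A successful qPCR wouldn't reveal the problem either.

Strong sites would probably survive a wrong estimate, but under-extended reads could split peaks, displace summits and lose weaker promoters, particularly when I require both replicates. With a list this short, each loss matters, and I already know the approximate fragment length from sonication.

I'll bypass model building with --nomodel --extsize 200 for both replicates, and run everything else as planned.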